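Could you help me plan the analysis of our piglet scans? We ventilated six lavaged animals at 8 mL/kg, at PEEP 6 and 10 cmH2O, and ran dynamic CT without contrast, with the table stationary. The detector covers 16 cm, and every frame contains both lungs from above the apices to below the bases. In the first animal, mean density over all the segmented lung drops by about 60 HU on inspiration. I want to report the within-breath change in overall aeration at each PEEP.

You can subtract expiration from inspiration in the usual way.

The time to worry is when a thin, fixed slice stands in for a particular piece of tissue. Just above a pig's diaphragm, lung tends to become denser towards the hila, so inspiration carries denser tissue into such a slice and conceals some of the fall. Reports of that gradient are mixed, and anyone using a single slice should check it in adjacent slices. Your frames, however, contain both lungs entirely. Tissue that moves caudally stays inside the region you average, so you are comparing the same lung at both phases.

I would work in this order.

1. Identify the end-expiratory and end-inspiratory frames for several steady breaths at each PEEP, using the ventilator trace if you recorded it.
2. Segment both lungs in each selected frame, following the diaphragm as it descends. Inspect the dependent borders, because automatic thresholds often leave out collapsed lung.
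3. Exclude large vessels and bronchi in the same way at both phases.
4. Calculate mean density over all lung voxels, and take the inspiratory value minus the expiratory value.
5. Estimate gas fraction as −mean HU/1000. Your 60 HU drop corresponds to a rise of about 6 percentage points. Multiply each frame's gas fraction by its segmented volume if you also want gas volume.
6. Average the breaths within each animal and setting. Then report the paired differences between PEEP levels with confidence intervals, treating the piglet as the unit of analysis.

Describe the result as the change in whole-lung density during ongoing ventilation. It needs no adjustment for movement along the scanner axis, and that movement gives you no reason to call it an underestimate. Provided the segmentation is sound, the 60 HU drop in your first animal stands as measured.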